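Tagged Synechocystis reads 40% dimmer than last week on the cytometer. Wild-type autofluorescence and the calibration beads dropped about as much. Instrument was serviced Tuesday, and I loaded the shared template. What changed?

Almost certainly the instrument changed at Tuesday's service. Your beads have no biology, so when they fall by the same amount as both strains, the cytometer is reporting less signal for the same fluorescence.

My first bet is the detector settings. The shared template may hold different voltages or gains from those you used last week, or the engineer may have reset the baseline so that the old settings now give less signal. Compare the values stored in an FCS file from each week, and check that you are reading the same parameter (area or height) with the same compensation and flow rate. If they differ, restore yours and rerun the same bead lot.

If the settings match, suspect laser alignment or power, followed by a swapped or poorly seated filter. A drop across all channels on one laser points to that laser, and wider bead peaks favour misalignment or a bubble in the flow cell. A drop confined to one channel points to its filter or detector. Prime, clean and rerun the beads at low flow. If they are still dim or broad, send the before and after plots to whoever manages the instrument and ask for the service report and a QC run. Misalignment needs the engineer back, since extra gain won't recover lost resolution.

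If QC passes and the peaks are tight, adjust the gains until the beads return to last week's medians, save your own template, and use those bead targets every session. Check your threshold too if you trigger on chlorophyll, because dimmer cells may now fall below it.

This week's data are probably usable, provided the cells are above threshold and clear of the noise. For each day, subtract the wild-type median from the tagged median and divide by the bead median in the same channel. If those values agree between weeks, your reporter hasn't changed.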